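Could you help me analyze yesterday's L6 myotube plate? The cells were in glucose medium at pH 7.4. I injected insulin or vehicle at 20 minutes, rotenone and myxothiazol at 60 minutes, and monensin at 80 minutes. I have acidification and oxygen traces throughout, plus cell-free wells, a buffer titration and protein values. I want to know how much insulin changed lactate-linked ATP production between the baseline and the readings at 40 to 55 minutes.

You can answer this with the wells you have. The thing I checked first was your time window. Acidification after respiratory inhibitors and monensin can include a background that appears even without sugar, so a maximum capacity taken from that period needs matched sugar-free controls. Both of your windows close before the inhibitors enter at 60 minutes. That background should not be applied to them, and the standard analysis is appropriate.

1. For each well, average the stable baseline readings and, separately, those from 40 to 55 minutes. Do this for acidification and oxygen consumption, subtracting the cell-free values at the same times.
2. Get buffering power in mpH/pmol H⁺ from your titration, using the instrument's effective measurement volume. Divide acidification by it to obtain total proton production.
3. Take the settled oxygen consumption between 60 and 80 minutes as nonmitochondrial. Deduct it from both windows to obtain the mitochondrial rates in pmol O₂/min.
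4. Calculate glycolytic proton production as total proton production minus 0.95 times mitochondrial oxygen consumption. Use each window's own oxygen rate. This deserves the most attention, because any effect of insulin on respiration changes CO₂ output and could otherwise be mistaken for a change in glycolysis.
5. Assign one ATP to each glycolytic proton and normalize to protein. Glucose-fed myotubes, which grow negligibly during a run, suit this conversion.
6. Subtract each well's baseline from its later value. Then subtract the mean change in vehicle wells from the mean change in insulin wells, which accounts for drift and the injection itself.

That difference is your insulin effect in pmol ATP/min/µg protein. Show the baseline rates beside it so readers can judge its size. Treat yesterday's plate as one independent experiment, and base your confidence interval on repeats from separate differentiations.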